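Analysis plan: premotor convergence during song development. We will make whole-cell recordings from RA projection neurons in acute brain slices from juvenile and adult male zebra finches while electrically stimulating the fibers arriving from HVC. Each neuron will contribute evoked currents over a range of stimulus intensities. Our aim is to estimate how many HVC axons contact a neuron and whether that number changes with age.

**Tissue preparation.** The estimate depends most on how many axons survive sectioning. HVC and RA lie at similar distances from the midline, but their connecting fibers need not stay in that plane. A straight parasagittal cut can sever many while still giving responses.

We will therefore bisect each brain at the midline and glue each hemisphere, dorsal side down, to a ramp of about 26°. We interpret this as medial face on the slope, dorsal edge downhill. We will cut at 300 µm and keep the slice with the most RA (over 600 µm across) and incoming fibers.

**Validation.** Support for this angle is anecdotal, so pilot birds will have one hemisphere cut flat and the other tilted. Larger maximal currents with similar single-fiber currents will indicate better preservation. If tilting brings no gain, we will check its direction and try nearby angles. We will then fix the geometry for all ages, since unequal axon loss could resemble pruning.

**Acquisition.** We will hold cells at −70 mV with fast inhibition blocked and stimulate about 1 mm dorsal to RA, using the most effective pair in an electrode array. Single-fiber amplitude will be the mean of successful trials at an intensity producing 25–75% failures. A maximum will qualify only if tripling the stimulus adds no current.

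**Calculation.** Each cell's count will be its maximal current divided by the mean single-fiber current for its age. As a cross-check, we will calculate the single-fiber to maximal ratio within each cell, average these ratios by age, and take the reciprocal.

**Interpretation.** Counts assume linear summation and will be reported as lower bounds, because oblique slices also lose axons. This geometry applies only to the zebra finch HVC pathway. Any extension to LMAN inputs will use coronal slices, stimulated about 1 mm lateral to RA.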